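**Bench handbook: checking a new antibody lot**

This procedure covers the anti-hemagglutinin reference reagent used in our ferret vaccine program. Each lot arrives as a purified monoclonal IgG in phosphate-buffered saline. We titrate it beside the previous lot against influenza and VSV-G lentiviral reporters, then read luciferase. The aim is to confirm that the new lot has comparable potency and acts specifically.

1. Keep VSV-G as the control. Ferret serum can inhibit it nonspecifically even after heat and enzyme treatment, but these wells contain no ferret serum.
2. Calculate 100 × (antibody signal − background) / (no-antibody signal − background) for each reporter, because stocks differ in brightness.
3. Confirm that VSV-G stays near 100%, within replicate scatter and without a dose trend, because this supports specific inhibition of the target.
4. Fit the influenza curves and compare the lots' half-maximal inhibitory concentrations as usual, since a flat control needs no replacement.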